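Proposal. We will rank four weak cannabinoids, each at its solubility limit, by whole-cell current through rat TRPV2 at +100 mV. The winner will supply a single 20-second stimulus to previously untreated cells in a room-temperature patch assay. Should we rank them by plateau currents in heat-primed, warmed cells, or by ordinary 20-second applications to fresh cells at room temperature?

Review. A brief exposure may catch a response partway up, which misleads whenever the reading is taken for its eventual level. With weak TRPV2 agonists this can happen even after sensitization. Hence steady-state curves are run at 42 °C, following one agonist-free ramp to about 60 °C.

These four currents may well be unfinished at 20 seconds too. However, the intended assay also stops at 20 seconds, so current that would develop later has no bearing on the choice. A compound that scores poorly through slowness really is a poor stimulus for this purpose. Use the ordinary applications, and select the compound giving the largest baseline-subtracted current.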